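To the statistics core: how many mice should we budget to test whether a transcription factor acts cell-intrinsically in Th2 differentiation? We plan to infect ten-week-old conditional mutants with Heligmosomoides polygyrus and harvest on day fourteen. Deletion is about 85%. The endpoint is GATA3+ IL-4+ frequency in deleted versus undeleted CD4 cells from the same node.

Variation in worm burden is the usual worry, but both populations share each animal's infection. They also share a signal of their own making, which matters more. Where cells drive one another to differentiate, losing most of the contributors can stall even the healthy ones.

Your undeleted 15% would probably lack IL-4 if the majority stopped supplying it. The difference could then approach zero despite a real requirement, and extra mice would only lend precision to a false negative.

Since matching phenotypes can't rule out an intrinsic role, budget for mixed marrow chimeras. Reconstitute irradiated CD45.1 hosts 1:1 with CD45.1/CD45.2 control and CD45.2 mutant marrow, for nearly 60% competent cells, and allow at least eight weeks before infection. Start with a pilot that includes control-only chimeras, and reduce the mutant share if control cells respond weakly in the mixture. Once they respond robustly, send us the spread of within-mouse differences between donors and the smallest defect you care about, and we'll size a paired test.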